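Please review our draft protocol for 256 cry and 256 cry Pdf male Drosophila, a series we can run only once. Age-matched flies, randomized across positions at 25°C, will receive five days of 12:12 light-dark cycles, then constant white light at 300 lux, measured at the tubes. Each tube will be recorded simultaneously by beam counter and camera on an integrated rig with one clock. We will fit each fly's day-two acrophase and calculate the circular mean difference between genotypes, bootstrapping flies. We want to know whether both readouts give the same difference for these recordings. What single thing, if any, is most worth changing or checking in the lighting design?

The light acts first on the flies. Constant light at 300 lux would make wild-type flies largely arrhythmic, leaving little acrophase to fit, but both your genotypes lack normal CRY function, the main route to that effect. They can still entrain through the eyes. Losing PDF as well can strongly alter the entrained phase and weaken the subsequent rhythm, although day two is early enough to limit damping. Transients or direct effects of light on activity may also shift the peaks. These would complicate a claim about the underlying pacemaker, but both instruments see the same behaviour, and your question concerns their agreement on these recordings.

Light also varies across the rig and can warm the tubes. You have measured it at the tubes, specified the temperature and randomized positions, so gradients should add scatter without tracking genotype. Each fly's exposure is also identical for its two readouts.

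Some light then reaches the detectors. Camera illumination could leak into the beam sensors, or lamp switching could disturb video exposure and register as movement. An integrated rig is built for simultaneous operation, however, and day two of constant light contains no lighting transitions. Steady illumination supplies no daily timing signal of its own, and the shared clock removes drift between the records.

Finally, the counter registers only beam crossings, while the camera can see movement near the food or tube ends. If the genotypes distribute those activities differently over the day, the two estimates could diverge, but that is precisely what you are trying to find out. Bootstrapping whole flies, each carrying both readouts, preserves the pairing needed to see it.

Even for a series you can run only once, I see no lighting risk to this comparison that warrants a change or an extra check. Go ahead as drafted.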